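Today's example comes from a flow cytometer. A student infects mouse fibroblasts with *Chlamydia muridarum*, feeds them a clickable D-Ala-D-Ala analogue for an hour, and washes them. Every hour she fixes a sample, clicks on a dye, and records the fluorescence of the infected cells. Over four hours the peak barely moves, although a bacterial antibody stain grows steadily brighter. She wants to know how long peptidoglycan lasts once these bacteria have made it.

If she writes "the wall is stable for hours," she could be overstating its lifetime about tenfold. Washing clears the medium, but free or precursor-bound probe can stay inside and keep entering the wall. Label then obeys dL/dt = I − kL, with incorporation I and turnover constant k. When gain balances loss, her peak stands still, however quickly the wall is replaced. A cytometer cannot see that exchange, and a growth correction cannot recover it.

So she has to stop incorporation. In *Chlamydia*, the MreB inhibitor MP265 at 125 µM acts quickly and reversibly. First she gives it together with the probe to confirm that labeling fails. Then she pulses, washes, and divides her wells among inhibitor, vehicle, and excess unlabeled D-Ala-D-Ala. Why not use the competitor alone? Because relabeling can carry on despite it.

She fixes cells at 0, 5, 15, 30, 45 and 60 minutes, then hourly. In spare wells she removes the inhibitor after an hour and fixes 30 and 60 minutes later, adding no probe. If fluorescence comes back, there was a reservoir, and the bacteria are still active. A stronger return with D-cycloserine, which depletes the native dipeptide, supports that reading.

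Next she takes mean fluorescence pulse area per infected cell, subtracts background, and fits the inhibited series to L(t) = A·exp(−kt) + C, where A is the decaying signal and C is the floor. The half-life is ln(2)/k. She excludes lysis and cell loss with her antibody stain and a viability assay, and repeats with A22 at 75 µM, which is more toxic.

Notice what she can claim. Her rate describes label loss during synthesis arrest, since the drug might alter degradation, and recovery cannot separate stored probe from recycled label. She may call the wall stable only if the peak stays put under a verified block.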